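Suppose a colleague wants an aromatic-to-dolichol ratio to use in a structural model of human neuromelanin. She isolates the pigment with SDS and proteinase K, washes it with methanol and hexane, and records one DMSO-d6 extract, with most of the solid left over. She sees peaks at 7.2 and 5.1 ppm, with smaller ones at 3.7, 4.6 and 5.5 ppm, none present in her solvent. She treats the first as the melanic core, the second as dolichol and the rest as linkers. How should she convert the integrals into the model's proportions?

These integrals cannot supply the proportions. When little solid dissolves, a minor soluble component can dominate the first extract, even after washing. Her model could join separate compounds into one structure. She should also expect the melanic part to go undetected in this measurement.

In such preparations the 5.1 ppm dolichol signal persists on re-extraction, while the peaks at 3.7, 4.6 and 5.5 ppm disappear. Her proposed linkers belong to smaller, faster-diffusing molecules, possibly residual protein, that are not covalently attached to the dolichol-bearing material. The 7.2 ppm peak disappears after two or three extractions, though the evidence for washout is thin. She should check her own material as follows.

1. Stir about 1.0 mg very slowly in 0.7 mL of 99.8% DMSO-d6 for 48 hours, centrifuge and save the supernatant. Her existing extract counts if it was made this way.
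2. Extract that same pellet twice more with fresh solvent, keeping the extracts apart. This step matters most and uses no extra tissue.
3. Include an internal standard, and carry a tissue-free blank through the same tubes and reagents. Discount the blank's peaks.
4. Record every extract identically, at 400 MHz with WATERGATE water suppression, about 8192 scans and 1.5 Hz line broadening.
5. Add HSQC and water-suppressed diffusion spectroscopy (DOSY) on the first extract. For DOSY, use a 200 ms diffusion time, 2 ms gradients and 32 gradient strengths with 512 transients each.
6. Divide each integral by the one at 5.1 ppm. If some ratios fall, assign from later extracts, continuing while the ratios change. If everything fades together, the soluble pool is running out, so rely on the DOSY.

Losing the 7.2 ppm peak would not identify it, since it could be foreign or a small melanic oligomer exhausted early. Nor does persistence prove that dolichol is bound, and diffusion cannot be trusted to distinguish free dolichol from pigment components of similar size.

She should drop the linkers and the core ratio from her model, and complete the series before proposing any structural assignments.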